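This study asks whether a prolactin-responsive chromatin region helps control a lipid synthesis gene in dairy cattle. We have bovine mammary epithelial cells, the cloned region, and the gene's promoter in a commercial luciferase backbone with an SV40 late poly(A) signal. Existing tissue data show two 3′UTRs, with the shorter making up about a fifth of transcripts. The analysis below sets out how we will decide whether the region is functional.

The primary analysis will compare enhancer responses across two reporter endings. The scarce short isoform suggests a weak proximal polyadenylation site, where better cleavage could yield more mRNA without more transcription. The commercial backbone alone would conceal this, because SV40 processing is already nearly complete.

We will retain the bovine promoter throughout and make a second backbone in which about 100 base pairs around the proximal site, including its flanking processing elements, fully replace SV40. Both will be transfected at equal molarity, with and without the region.

We will report the normalized SV40 fold change as transcription, the proximal-site fold change as net output, and the second divided by the first as processing. A high quotient caused only by falling SV40 activity will not count as increased output. A processing claim will also require less read-through by qPCR, with unchanged mRNA stability and start site.

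Support for this mechanism is limited and may not extend to cattle. We will therefore delete the region and measure total mRNA and the long-isoform fraction, with and without prolactin.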